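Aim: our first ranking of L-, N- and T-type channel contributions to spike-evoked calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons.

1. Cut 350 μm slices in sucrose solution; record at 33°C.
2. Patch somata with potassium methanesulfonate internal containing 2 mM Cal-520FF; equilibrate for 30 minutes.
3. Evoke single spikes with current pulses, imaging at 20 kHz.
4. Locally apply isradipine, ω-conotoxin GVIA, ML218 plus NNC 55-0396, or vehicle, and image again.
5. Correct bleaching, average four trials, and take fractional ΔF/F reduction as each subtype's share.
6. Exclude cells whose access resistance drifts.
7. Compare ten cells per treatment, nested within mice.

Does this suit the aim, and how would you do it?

I start with the indicator, since 2 mM is a substantial calcium buffer. It will shrink and prolong the free calcium transient, but Cal-520FF has low affinity and should respond almost linearly to one spike, which suits measuring entry. Thirty minutes is reasonable for loading a proximal dendrite, and the vehicle group should reveal continued filling, rundown or application artefacts. Imperfect drug selectivity limits precision, but need not defeat a coarse ranking.

What troubles me more is what happens in the dendrite during the spike once a blocker arrives. The subtraction assumes that the remaining channels see the same voltage waveform as before. However, incoming calcium opens nearby potassium channels, particularly BK channels, which help repolarise the membrane, and N-type channels are plausible partners. Blocking that calcium source could broaden the spike and let the other subtypes admit more calcium. Conotoxin could then produce little reduction, or even an increase, despite substantial normal N-type entry. That could reverse the ranking, although results on this effect differ between laboratories.

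Would the dye interrupt this feedback? I cannot count on it, because tightly coupled channels can sense calcium before a buffer captures it. The potassium internal leaves BK currents working, and neither vehicle nor stable access resistance tests for this effect. An unchanged somatic spike would not settle it either, since the drugs act locally on the dendrite.

I am fairly confident that this feedback puts the ranking at risk, though unsure of its size here. I would make two changes. First, I would run the comparisons, including vehicle, with a BK blocker such as paxilline present from baseline onward. Second, I would check the spike at the imaging site in a subset, by dendritic recording or voltage imaging, before and after each calcium blocker. Where the waveform holds, I would report an approximate ranking under BK blockade. Where it changes, I would report only a net drug effect.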